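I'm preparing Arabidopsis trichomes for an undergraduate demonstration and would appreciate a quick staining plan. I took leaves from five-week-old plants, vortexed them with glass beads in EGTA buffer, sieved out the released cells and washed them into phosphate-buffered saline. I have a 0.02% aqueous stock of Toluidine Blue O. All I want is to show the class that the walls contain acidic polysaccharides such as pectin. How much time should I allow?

Five minutes of staining should be enough. An hour is called for when trichomes have been detached by gentle stirring, which probably leaves their walls too intact for rapid dye entry. Yours were vortexed with beads, so the ordinary short stain applies.

Transfer 20 µL of cells with a cut tip, add 20 µL of your stock, and wait five minutes. Rinse briefly if the background is distracting, then mount in buffer. Under bright field, your students should see mostly pinkish purple walls, which they can read as positive for acidic polysaccharides.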